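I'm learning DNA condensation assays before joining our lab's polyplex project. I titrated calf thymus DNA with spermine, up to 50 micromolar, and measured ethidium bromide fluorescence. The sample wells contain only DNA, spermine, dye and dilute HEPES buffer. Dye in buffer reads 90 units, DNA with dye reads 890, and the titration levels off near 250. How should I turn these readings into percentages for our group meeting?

Subtract your dye-only blank from every reading and normalize to free DNA, as usual. Relative fluorescence is 100 × (S − B)/(D − B), where S is the sample, B is dye alone and D is DNA with dye. Your plateau is therefore 100 × 160/800, or 20%.

That calculation becomes misleading when the condensing agent itself dims the dye. PNIPAm-graft-PEG-block-polylysine copolymers can quench ethidium by about a quarter without any DNA, although that estimate is preliminary. A polyplex reading equal to dye alone can then hide substantial accessible DNA. When you move on to such materials, measure polymer plus dye at each concentration and subtract that value from S in place of B.

Your present wells contain no such polymer. Spermine is a small polyamine, and at micromolar levels it lowers the signal by displacing ethidium from DNA, so one background serves the whole series.

Plot the percentages against spermine concentration and label them relative dye accessibility. They do not give the fraction of DNA left uncondensed, so use light scattering to assess compactness.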